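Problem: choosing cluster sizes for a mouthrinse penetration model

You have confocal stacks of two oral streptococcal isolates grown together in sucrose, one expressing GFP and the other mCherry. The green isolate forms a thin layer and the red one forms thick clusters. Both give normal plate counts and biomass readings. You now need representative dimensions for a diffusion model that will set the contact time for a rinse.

Make each isolate in the other color too, and image all four strains separately beside their unlabeled parents before entering any dimensions. A reporter construct can cause clustering in just one isolate, and normal counts and biomass do not exclude this. Diffusion time scales with distance squared, so a doubled cluster radius would roughly quadruple your estimate.

Use at least three independent experiments, five or more stacks per sample and a shared counterstain in a separate channel. Compare growth form, coverage, cluster size and thickness. Drop any strain whose departure from its parent consistently exceeds replicate variation.

If either original strain fails, set the existing stacks aside and regrow the mixture with a passing pair, changing the vector or reporter if necessary. Do not average valid and altered pairings. If all four pass, confirm that the same isolate forms the clusters in both color arrangements. Then take your model dimensions from the validated mixtures.

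This artifact is only thinly documented, so your clusters may be real. The parent images will tell you.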